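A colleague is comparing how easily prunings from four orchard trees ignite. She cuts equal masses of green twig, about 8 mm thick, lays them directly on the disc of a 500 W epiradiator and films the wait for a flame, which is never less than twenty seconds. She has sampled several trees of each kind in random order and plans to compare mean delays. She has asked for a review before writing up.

Her procedure is sound. Contact with the disc becomes a problem when fine fuels, such as grass blades, ignite as quickly as they can be put down. No delay is left to compare, and the sample has to be lifted on mesh to reduce the heating. Her thick green twigs take twenty seconds or more, so the moment spent placing them hardly matters, and there is no reason to lift them. She should compare the means as planned, with trees as replicates, and state that the samples lay on the disc.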